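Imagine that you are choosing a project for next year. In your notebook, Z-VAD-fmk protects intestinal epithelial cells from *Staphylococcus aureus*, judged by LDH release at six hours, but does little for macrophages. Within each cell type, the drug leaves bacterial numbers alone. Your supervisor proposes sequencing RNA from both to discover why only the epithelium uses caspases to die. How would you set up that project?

Start by asking whose enzymes were in the dish. The bacterium makes a cysteine protease, staphopain A, and Z-VAD-fmk inhibits that too. In epithelial cells, where bacteria reach the cytosol, staphopain promotes a death that looks like apoptosis. In macrophages, where they stay in phagosomes, it makes no detectable contribution. So your whole contrast could appear without any difference in caspase use. Counting bacteria won't reveal this, because they enter and begin dividing perfectly well without the enzyme.

Now, we only know that the drug inhibits purified staphopain, and caspases may still matter. Before you sequence anything, borrow a staphopain A mutant, its parent and its complemented strain. Infect the epithelial cells with each, with drug or solvent. Take away the matching uninfected LDH, divide drug by solvent, and subtract from one. That is your protection. Keep sampling past six hours, since the mutant kills later.

If protection remains with the mutant, there is another target. If it goes, the drug could be blocking staphopain or caspases that act after it. So knock out the caspases as well, and commit to the project only if those cells are protected.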